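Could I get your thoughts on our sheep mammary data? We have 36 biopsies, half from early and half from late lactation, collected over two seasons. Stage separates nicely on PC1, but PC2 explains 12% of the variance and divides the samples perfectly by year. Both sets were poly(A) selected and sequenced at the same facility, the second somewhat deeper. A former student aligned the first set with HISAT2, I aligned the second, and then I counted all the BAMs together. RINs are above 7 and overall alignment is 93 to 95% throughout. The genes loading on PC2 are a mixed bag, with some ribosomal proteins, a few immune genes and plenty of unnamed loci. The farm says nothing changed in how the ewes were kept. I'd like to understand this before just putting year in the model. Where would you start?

I'd start with the BAM headers, because year is confounded with who did the alignment. Ribosomal protein genes and unnamed loci, which are often pseudogenes, suggest that the two runs divided reads differently between genes and their copies. Overall alignment rate would barely register that.

Run samtools view -H on a BAM from each year. Compare the @PG lines for version, index and options, and the @SQ lines for reference sequences. I'd consider the causes in this order:

1. The alignments differed. Without known splice sites, supplied in the index or as a file, junction reads are more likely to land on processed pseudogenes. Differences in --dta, -k, trimming or unplaced scaffolds can also shift counts. If those all match, check whether one set was aligned in chunks and merged. HISAT2 learns junctions as it runs, so splitting can make a small share of multimapped reads look unique. The fix is to realign all 36 identically.

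2. The library batches differed. Compare strandedness, insert size, duplication and gene body coverage with RSeQC, and ask the facility about kit or read length changes. Check whether PC2 tracks depth within each year, too, and repeat the PCA after filtering low counts and applying vst.

3. The biopsies differed. A new operator or subclinical mastitis can change cell composition under identical husbandry. Look at PTPRC and S100A8 for immune cells, ADIPOQ for fat, and somatic cell counts if you have them.

The quickest decisive test is to put three or four of the student's samples through your exact pipeline, recount, and project them onto the existing PCA. If they move over to your year, processing is responsible. If they stay put, look to the libraries or tissue. Should the FASTQs be missing, samtools collate followed by samtools fastq will recover the reads held in the BAMs.

If a year effect survives uniform processing, fitting year plus stage is entirely reasonable, provided both stages occur in both years. Account for ewe if any were sampled twice, and check that the stage fold changes agree between years.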